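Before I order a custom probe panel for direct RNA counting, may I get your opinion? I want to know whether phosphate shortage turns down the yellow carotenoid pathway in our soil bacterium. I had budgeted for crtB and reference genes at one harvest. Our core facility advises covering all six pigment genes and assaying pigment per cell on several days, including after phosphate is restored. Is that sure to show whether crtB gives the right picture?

Yes, for those conditions and within your assay's precision, because you will compare them directly. With crtB alone, a contrary response elsewhere would be invisible. Such splits occur in RNA-seq of one nitrogen-starved *Microcystis* strain, whose microcystin genes read up, down or seemingly level while product per cell sinks. Nobody has established that the full schedule beats a leaner one.

Order strand-specific probes for all six genes. Sample three deprived and three replete cultures at a set time daily through refeeding, recording pigment and a stress indicator too, and interpret each gene against pigment.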